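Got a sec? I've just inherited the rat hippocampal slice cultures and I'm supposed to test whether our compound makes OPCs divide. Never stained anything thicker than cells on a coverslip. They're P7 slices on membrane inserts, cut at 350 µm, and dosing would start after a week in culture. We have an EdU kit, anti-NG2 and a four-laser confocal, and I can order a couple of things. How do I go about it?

I'd pulse with EdU at the end of dosing, stain the slices whole and count in confocal stacks. Order anti-Olig2 from a different host than your NG2, since pericytes and some activated macrophages also express NG2, and PDGF-AA as a positive control. Try the staining on spare slices first.

1. Spread each pup's slices across vehicle, three doses and PDGF-AA at about 20 ng/ml, using separate inserts. Aim for five or six pups, with pup as your n.
2. Dose for 72 hours, adding 10 µM EdU to the medium for the last 24. Keep serum and solvent identical throughout.
3. Fix in 4% PFA above and below the membrane for one to two hours at room temperature. Wash, then cut around each slice, leaving it on its membrane for handling in a 24-well plate.
4. Permeabilize in 0.5% Triton overnight at 4°C.
5. Run the click reaction for an hour with freshly made cocktail and wash well. Keep sodium azide out of the buffers until this is done.
6. Block for two hours in 5% donkey serum with 0.3% Triton. Incubate in primaries, starting around 1:200, for two to three days at 4°C with rocking.
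7. Wash three times for an hour each, then add secondaries at 1:500 overnight, avoiding your EdU dye's channel. Add DAPI, wash again and mount tissue side toward the coverslip, with a spacer.
8. Take three stacks per slice in a consistent region, at 20× to 40× with 1 to 2 µm steps. Use a fixed depth range below the surface glial layer.
9. Count blind, reporting the percentage of NG2+/Olig2+ cells with EdU, plus their total density.

Slices usually thin to around 150 µm, so you shouldn't need clearing. If NG2 fades with depth while EdU stays bright, lengthen the antibody incubations or count only the evenly stained zone. If it's weak throughout, reduce the Triton and fixation time.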